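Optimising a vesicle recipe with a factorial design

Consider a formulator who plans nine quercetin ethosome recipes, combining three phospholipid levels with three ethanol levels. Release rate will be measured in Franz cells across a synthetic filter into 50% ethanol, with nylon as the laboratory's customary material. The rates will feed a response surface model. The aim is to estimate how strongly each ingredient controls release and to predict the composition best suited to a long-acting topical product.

A response surface attributes differences in rate to the ingredients, including any differences that the membrane introduces. With ethanolic quercetin vesicles, nylon has little effect on rate at 0.9% phospholipid, lowering it by about a fifth at most relative to PTFE. It slows a 2.7% formulation roughly threefold, taking it from the top of the order to the bottom. Such uneven slowing could reverse the sign of the lipid coefficient in a model that fits well. Replication cannot remove it, and a rapid solution control cannot exclude it, since solution rates are nearly equal on the two materials.

The membrane must therefore be settled before the design is run.

1. Replace nylon with hydrophobic PTFE of 0.2 µm pore size. Lower drug retention and shorter lags justify this choice, although they do not establish that PTFE gives true release rates.

2. Immerse the membranes for one hour in a 50:50 mixture of ethanol and water by volume, and mount them without trapped air.

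3. Run all nine recipes and a quercetin solution in replicate and in random order, holding dose, temperature and stirring constant.

4. At each sampling time, multiply receptor concentration by receptor volume, add the drug removed in earlier samples, and divide by membrane area. Fit the linear region against time to obtain rate and lag.

5. Determine retention by cutting up each spent membrane, sonicating the pieces for 15 minutes in 1 mL of ethanol, and assaying the extract without nylon filtration.

6. Fit the surface to PTFE rates alone. Nylon values cannot be brought in with a single correction factor, because the discrepancy depends on the formulation.

The model describes release under these conditions, and any ranking of skin permeation requires skin. To finish the optimisation, prepare the predicted best composition and confirm its rate on PTFE before advancing it.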